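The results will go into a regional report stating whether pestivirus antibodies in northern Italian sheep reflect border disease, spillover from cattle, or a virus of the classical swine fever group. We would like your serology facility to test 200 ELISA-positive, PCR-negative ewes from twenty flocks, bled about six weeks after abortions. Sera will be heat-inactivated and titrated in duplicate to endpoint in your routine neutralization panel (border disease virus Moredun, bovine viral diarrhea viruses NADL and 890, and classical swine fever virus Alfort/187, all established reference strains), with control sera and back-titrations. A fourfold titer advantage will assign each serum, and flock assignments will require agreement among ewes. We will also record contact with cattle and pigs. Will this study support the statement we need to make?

A fourfold titer advantage tells me which panel virus a serum recognizes best. That identifies the infection only if the infecting virus resembles its intended representative, so I need to consider what these ewes could have encountered.

Timing seems acceptable. Six weeks after abortion, and longer after infection, neutralizing antibodies should be well developed, and negative PCR results fit cleared infections. The antibodies could predate the abortions, but the statement concerns their source. Titration noise also worries me little, since fourfold is two doubling dilutions, and duplicates plus agreement among ewes make chance flock assignments unlikely.

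Strain coverage is harder to dismiss. Moredun represents border disease virus genotype 1, whereas Italian small ruminants carry other, divergent genotypes. Italy also has Tunisian-like pestiviruses and, in the north, an ovine pestivirus closely related to classical swine fever virus. Neutralization depends mainly on the variable E2 protein, so a mismatched representative can lower titers by more than the deciding margin. A serum that would reach 1:1,024 against its own border disease strain might give 1:64 against both Moredun and Alfort and go unassigned, or even favor the wrong one. Likewise, Alfort could underdetect antibodies to its ovine relative. Ewes sharing a virus would share this bias, so flock agreement would not expose it. Back-titrations only verify dose, and contact histories cannot identify a virus.

I am therefore fairly confident that the routine panel alone cannot safely support the statement, although I cannot predict how many flocks it would misassign. I would run the study with the panel extended to include regional border disease isolates and the Italian ovine and Tunisian-like pestiviruses, through a reference laboratory if necessary. I would also check the fourfold rule on that panel using sera from infections of known identity. Until then, a high Alfort titer should not be presented as evidence of swine fever itself, nor a low Moredun titer as excluding border disease.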